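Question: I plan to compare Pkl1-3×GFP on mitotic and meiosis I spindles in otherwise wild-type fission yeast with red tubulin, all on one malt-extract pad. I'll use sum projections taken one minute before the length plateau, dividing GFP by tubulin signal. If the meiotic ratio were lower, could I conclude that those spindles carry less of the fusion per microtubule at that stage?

Best answer: Carrying a tag between contexts can be risky, because an attachment tolerated in one may disrupt contacts in another. FLAG on a peptide, for instance, suits one ring-forming enzyme but can block a second, possibly through charge. Your fusion does disturb meiosis I, shortening the metaphase spindle and causing anaphase protrusions, even though growth looks normal.

To distort your comparison, those defects would have to be present when you measure. Your frame falls at the end of assembly, when these spindles still behave like untagged ones, and your claim concerns the fusion itself. So yes, you could. Subtract background, integrate both line scans and compare the ratios as planned.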